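A water chemist would naturally assume that metal–organic complexes are best collected at the river's own pH, since acid breaks them up. Yet I read that most of the organic molecules are then charged and slip through the collecting cartridge with their metals. In fresh water, acidifying gives better yields.

Plasma analysis has a similar trap. Removing proteins by precipitation can drag bound steroids into the bin, and digesting the proteins first helps, probably by loosening their hold. Either way, the instrument never sees the portion that followed the wrong stream.

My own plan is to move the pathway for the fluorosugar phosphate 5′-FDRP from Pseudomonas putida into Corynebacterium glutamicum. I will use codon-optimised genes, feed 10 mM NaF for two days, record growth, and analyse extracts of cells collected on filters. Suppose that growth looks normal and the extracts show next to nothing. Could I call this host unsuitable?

I too would be creating two streams and reading one, so absence and escape would look identical. My filtrate matches the cartridge flow-through and the precipitated protein. If it carries product, I will underestimate output and perhaps abandon a useful host. Unlike those chemists, I couldn't fix this by pretreating the sample, because the product would have left during growth.

In fluoride-fed P. putida, this charged product is found mainly in the medium, and normal growth disguises damaged membranes. Leakage and export remain undistinguished. My host has a different envelope, so I can only suspect the same split.

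Before judging it, I will assay filtrate, wash and cells at about 2, 24 and 48 hours against a pre-fluoride sample, using submicromolar standards and recovery spikes. If the cells fall below the quantification limit, I will substitute that limit and report any extracellular share as a lower bound.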